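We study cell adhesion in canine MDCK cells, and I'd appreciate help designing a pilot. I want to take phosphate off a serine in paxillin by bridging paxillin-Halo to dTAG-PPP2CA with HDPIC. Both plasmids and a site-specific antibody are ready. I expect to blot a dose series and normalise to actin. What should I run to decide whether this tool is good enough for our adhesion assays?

The most important addition is a total paxillin blot for every sample. Should HDPIC reduce the amount of your fusion, the serine signal will fall with it, and dividing by actin will make that look like success. This compound does deplete TFEB-Halo in U2OS cells, where it gives no dephosphorylation shift and the loss occurs even with an inactive phosphatase. It is uncertain whether paxillin-Halo in MDCK cells will behave that way, so test it first.

Express the paxillin fusion without the tagged phosphatase. Apply vehicle or the largest dose you intend to use, for as long as the real experiment will last. On a single membrane, measure all the fusion's bands and any smear against actin. A decrease reveals depletion that is independent of recruitment.

Then run your dose series with active dTAG-PPP2CA and with the inactive H118Q version, calculating phospho-paxillin over total paxillin for the fusion in each lane. Take the tool into your adhesion assays if the fusion's level is maintained and that ratio falls only when HDPIC and the active enzyme are both present.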